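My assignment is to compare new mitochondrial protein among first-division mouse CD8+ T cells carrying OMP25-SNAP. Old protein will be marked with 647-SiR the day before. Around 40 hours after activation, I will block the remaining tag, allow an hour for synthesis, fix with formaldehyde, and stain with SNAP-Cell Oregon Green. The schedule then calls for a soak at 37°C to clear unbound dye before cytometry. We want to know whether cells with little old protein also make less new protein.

A new-protein signal reflects both what a cell made and how much of the label survives until it is read. Living, once-divided CD8+ T cells essentially all take up new label, yet after two hours or more at 37°C, those with little old label have lost it through autophagy. With live samples I would therefore acquire straight after washing, and regard time in the incubator as a chase to be run with and without bafilomycin A.

In my schedule, though, fixation comes before the Oregon Green. Fixed cells cannot carry out autophagy, so nothing will deliver the labeled protein to lysosomes during the soak. The pool I am measuring is settled when the fixative goes in.

I still need to know the background, so tag-negative cells and cells fixed directly after blocking will go through the same staining and washes. I will gate on one division, split by old-label intensity, and compare green medians after subtracting the tag-negative value. The warm soak stays as written.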